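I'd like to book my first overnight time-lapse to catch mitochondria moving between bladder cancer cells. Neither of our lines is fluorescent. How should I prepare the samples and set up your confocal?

Label donor mitochondria with mito-GFP or mito-mCherry, transfecting 24 to 48 hours ahead, and stain recipients with 1 µM CellTracker Deep Red. MitoTracker in a separate channel is simpler for a pilot, but leaks and mimics transfer. If you use it, wash well, rest donors in dye-free medium for about 24 hours, and wash again at harvest. Check that their filtered, conditioned medium no longer stains recipients.

Seed 1:1 on glass-bottom dishes at about 50% confluence in phenol red free medium, include each line alone, and allow four to six hours for attachment.

Book an extra hour to equilibrate at 37 °C with humidified 5% CO2. Use a 40x or 63x oil objective, hardware autofocus if fitted, and minimal laser power. Start with six to ten positions, taking five to seven slices 1 µm apart every five minutes.

Try a two-hour session first, and reduce exposure if mitochondria fragment or cells round up.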